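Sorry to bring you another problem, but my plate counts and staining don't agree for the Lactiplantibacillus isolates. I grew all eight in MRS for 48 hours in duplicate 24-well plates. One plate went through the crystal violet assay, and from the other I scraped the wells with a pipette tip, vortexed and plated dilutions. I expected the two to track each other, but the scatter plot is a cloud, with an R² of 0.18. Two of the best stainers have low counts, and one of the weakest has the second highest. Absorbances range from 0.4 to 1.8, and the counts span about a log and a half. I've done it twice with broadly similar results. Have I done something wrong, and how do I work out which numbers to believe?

You've probably done nothing wrong. Crystal violet measures attached biomass, including dead cells and matrix, while plating measures culturable cells.

My first suspect is acid death, since MRS can fall below pH 4 by 48 hours, leaving strong stainers with low counts. Next is clumping or incomplete scraping, which undercounts sticky isolates. Unequal washing could explain the weak stainer's high count, because loose cells would survive only on the counted plate.

Repeat with those three isolates at 24 and 48 hours, washing both plates identically and including sterile MRS blanks. If counts drop while staining holds, harvest earlier or refresh the medium at 24 hours. Stain the scraped wells to reveal leftovers, and check the suspensions microscopically. If clumped, vortex with glass beads for a minute.

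Should they still disagree, report both, as biomass and viable cells.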